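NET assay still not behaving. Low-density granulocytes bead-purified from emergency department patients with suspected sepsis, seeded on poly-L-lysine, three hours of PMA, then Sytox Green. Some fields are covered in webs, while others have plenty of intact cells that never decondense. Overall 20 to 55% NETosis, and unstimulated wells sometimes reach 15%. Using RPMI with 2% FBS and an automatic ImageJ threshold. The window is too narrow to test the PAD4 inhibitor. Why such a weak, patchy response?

Most likely you have a mixture of maturities. Septic low-density granulocytes include immature cells that respond poorly to PMA. Stain each prep for CD10 and CD16, and run healthy dense neutrophils alongside. If those exceed about 80% while patient responses track the CD10-positive fraction, enrich for mature cells or stratify by maturity. If you use CD66b beads, stain for CD14 too, since in sepsis they can capture CD66b-low monocytic cells that would count as nonresponders. If these are plentiful, deplete CD14 cells first.

If the control is weak too, go serum-free, since albumin inhibits NET release, and use fresh PMA at 50 to 100 nM for four hours. Poly-L-lysine can raise background, so compare uncoated wells, settling cells evenly for 30 minutes. Replace automatic thresholding with fixed settings, counting decondensed nuclei over total Hoechst-stained nuclei.

For the inhibitor, use 4 µM ionomycin after 30 minutes of pretreatment. PMA-induced NETosis is often largely PAD4-independent, so even a wider window might show nothing.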